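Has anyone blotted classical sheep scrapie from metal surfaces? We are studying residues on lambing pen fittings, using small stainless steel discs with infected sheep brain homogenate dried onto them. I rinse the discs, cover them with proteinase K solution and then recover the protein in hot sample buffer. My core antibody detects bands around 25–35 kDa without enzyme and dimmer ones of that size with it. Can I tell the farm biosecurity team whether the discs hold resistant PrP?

Run discs coated with scrapie-free sheep brain through exactly the same drying, rinsing and digestion, because that comparison decides the answer. They need a convincing PrP signal without enzyme and none with it. Should bands linger, titrate the proteinase K until they go, then use that dose on both sets.

Put the two liquid homogenates on the gel as well, digested and undigested. The healthy one should be wiped out, and the scrapie one should run about 6–8 kDa lower.

If all that holds and your infected discs still give bands, report resistant PrP, even at 25–35 kDa. It is tempting to read an unchanged size as a failed digest, but prion protein digested while stuck to steel can come through dimmer and no smaller. The blank healthy discs show that ordinary PrP would not have survived. No particular fraction of the starting signal has to remain.

This behavior is known only from limited work with mouse-adapted prions on beads, so sheep material on discs may differ. An N-terminal antibody would help you check whether your surviving protein is untrimmed.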